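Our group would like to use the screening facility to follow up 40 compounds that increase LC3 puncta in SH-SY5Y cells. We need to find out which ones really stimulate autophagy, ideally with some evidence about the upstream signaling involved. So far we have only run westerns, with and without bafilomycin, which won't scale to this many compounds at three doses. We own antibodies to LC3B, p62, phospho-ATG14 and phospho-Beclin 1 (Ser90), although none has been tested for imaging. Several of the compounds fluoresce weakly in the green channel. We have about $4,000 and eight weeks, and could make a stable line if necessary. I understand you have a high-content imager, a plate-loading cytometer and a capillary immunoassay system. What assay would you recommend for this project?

I'd use the high-content imager to measure endogenous LC3B puncta with and without bafilomycin, then take the best hits to the capillary system for signaling. Far-red detection should avoid your compounds' fluorescence, and you won't need a stable line.

1. Spend weeks 1 and 2 validating staining in coated 96-well imaging plates, starting at about 15,000 cells per well. Try cold methanol fixation, LC3B antibody at 1:200, an Alexa Fluor 647 secondary and Hoechst. Use DMSO, 250 nM Torin 1 and Torin plus 1 µM SAR405, each with and without bafilomycin. Check compound-treated, unstained cells in every channel.

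2. Screen in weeks 3 to 5. Treat for your established time, adding 100 nM bafilomycin for the last 2 to 3 hours. Your 240 conditions fit on about five plates with controls, and I'd run three independent repeats. Measure integrated puncta intensity in at least 500 cells per well, with cell counts to flag toxicity. Inducers should raise LC3 above bafilomycin alone and widen the gap between paired wells, whereas blockers narrow it. Add p62 in a red channel if host species allow, as supporting evidence only.

3. In weeks 6 to 8, test the best six to eight compounds at about 1 and 4 hours without bafilomycin. Bafilomycin can itself raise Beclin Ser90 phosphorylation, so that signal alone doesn't prove a compound increases flux. Phospho-ATG14 (Ser29) relative to total reports ULK1 activity, while phospho-S6K and phospho-ACC indicate mTORC1 and AMPK involvement. The antibodies need capillary validation, so keep westerns as a fallback, particularly for phospho-Beclin. Confirm flux by western and check that SAR405 suppresses it, since some compounds drive LC3 onto lysosomes without inducing autophagy.

Allow roughly $1,200 for plates and staining, $1,000 for imaging and $1,800 for signaling, subject to confirming instrument rates.

If LC3 staining fails the pilot, try another antibody first. An mCherry-GFP-LC3 line on the cytometer would be better for repeated, larger screens, but it would take about half your time to establish, and green compounds would distort the ratio.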